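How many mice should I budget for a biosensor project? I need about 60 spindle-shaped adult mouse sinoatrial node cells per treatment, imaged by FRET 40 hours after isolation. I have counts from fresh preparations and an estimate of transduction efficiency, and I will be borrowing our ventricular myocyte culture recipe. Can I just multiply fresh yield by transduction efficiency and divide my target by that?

You also need the share of spindles left at 40 hours, which depends on your medium. If that recipe uses 10 mM butanedione monoxime (BDM), expect cells to shorten and round up as though you had added nothing. A handful will still look fresh, perhaps enough for patching, but your budget would fall short.

Switch to 20 µM (S)-nitro-blebbistatin to retain length and spindle fraction. Regular blebbistatin, around 6.5 µM, retains length but costs some spindles and adds fluorescent background. Plate on laminin with drug and 10% serum, go serum-free with drug and vector after four hours at 37°C, and wash before recording.

Experience varies between labs, so split about three isolations across these supplements and plain medium. In random wide fields at 0 and 40 hours, record midline lengths, cells per field and 100 × elongated cells / all cells, counting round ones too.

Then estimate usable cells per mouse as cells plated × fraction still attached × final spindle fraction × transduction efficiency. Divide your target by that, allowing enough independent mice to cover variation between preparations.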